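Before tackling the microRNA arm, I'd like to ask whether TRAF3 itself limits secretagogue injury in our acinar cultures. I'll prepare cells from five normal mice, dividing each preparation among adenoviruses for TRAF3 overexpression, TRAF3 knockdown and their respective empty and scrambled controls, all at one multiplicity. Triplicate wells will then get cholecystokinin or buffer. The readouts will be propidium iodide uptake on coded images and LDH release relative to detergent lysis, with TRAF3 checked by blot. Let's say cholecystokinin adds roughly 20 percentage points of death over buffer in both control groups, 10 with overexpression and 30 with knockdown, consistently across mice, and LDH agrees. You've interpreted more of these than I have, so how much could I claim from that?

An adenoviral vector exposes cells to the same capsid and entry process whatever insert it carries, and the resulting stress depends largely on dose. Primary acinar cells can feel that stress, so I'd ask whether infection could produce your pattern by killing cells or changing their cholecystokinin response.

But every arm gets the same multiplicity, from the same cell preparation, and each construct has its own vector control. Subtracting the buffer wells removes baseline death, and any viral sensitisation to cholecystokinin is already included in the controls' 20 points. To explain the rest, infection would have to protect in one arm and harm in another, exactly in step with TRAF3, while leaving the two controls alike. That's not a credible effect of shared viral exposure. Agreement between coded propidium iodide counts and LDH also makes a scoring quirk unlikely.

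So, with the blots showing the intended changes, you can claim that TRAF3 limits cholecystokinin-induced death in your cultured mouse acinar cells. Raising it roughly halves the induced injury, and lowering it increases injury by about half, which indicates that the endogenous protein is already protective. Average the triplicates and analyse the paired differences with five mice as your n. Both readouts measure loss of membrane integrity, so describe the death that way. That gives you a sound footing for the microRNA arm.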